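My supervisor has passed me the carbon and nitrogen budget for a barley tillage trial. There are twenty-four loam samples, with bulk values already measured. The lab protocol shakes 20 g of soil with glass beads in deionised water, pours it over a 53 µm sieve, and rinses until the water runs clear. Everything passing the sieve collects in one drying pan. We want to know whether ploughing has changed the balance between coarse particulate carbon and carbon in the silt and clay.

All that rinsing made me pause, since it can spoil a budget after density separation in sodium iodide or polytungstate. There the soil becomes loaded with sodium, washing out the salt mobilises organic matter, and the carbon is thrown away with the supernatant.

These samples only ever meet deionised water, though. Nothing loads them with sodium, and the rinsings all end up in the pan. I can follow the protocol as written, and cutting the rinse short would just leave clay in the coarse fraction.

I will rinse until clear, evaporate the whole pan at about 50 °C, and dry the material from the sieve separately after removing the beads. Then I will weigh, grind and analyse both fractions, removing carbonate from the organic C subsamples if there is any. For each element, the pool is concentration × fraction mass / starting dry soil mass, and the two pools should add up to about the bulk value. My report will mention that the fine pool includes whatever dissolved in the water.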